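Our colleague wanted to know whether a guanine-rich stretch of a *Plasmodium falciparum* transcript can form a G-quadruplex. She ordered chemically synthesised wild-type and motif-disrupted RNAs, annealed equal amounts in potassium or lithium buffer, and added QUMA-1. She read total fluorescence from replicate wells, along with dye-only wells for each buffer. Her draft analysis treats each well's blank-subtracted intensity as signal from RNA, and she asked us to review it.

Her reading is sound. Total QUMA-1 intensity becomes misleading in fixed *P. falciparum* cells, where much of the fluorescence appears to come from nuclear DNA. In that setting, parallel DNase and RNase digestions are needed before any of it is credited to RNA. Her wells, however, hold chemically synthesised RNA, with no genome or transcription template to bind the dye. She has no need to add digestions.

She should proceed as drafted, subtracting the matching dye-only blank from each well and averaging the replicates. She can then compare wild-type RNA in potassium with the same RNA in lithium, and repeat that comparison for the disrupted version. Potassium stabilises quadruplexes much better than lithium does, so a potassium-dependent gain that weakens or disappears when the motif is disrupted would support folding at that site.

The conclusion should be worded as a capacity to fold under these buffer conditions. The assay does not establish how much of the transcript is folded inside a living parasite.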